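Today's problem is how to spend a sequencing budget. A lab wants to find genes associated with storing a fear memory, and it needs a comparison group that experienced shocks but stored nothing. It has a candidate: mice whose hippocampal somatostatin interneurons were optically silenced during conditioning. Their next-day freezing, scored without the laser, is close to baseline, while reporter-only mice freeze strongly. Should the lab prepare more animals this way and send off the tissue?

The whole gene list depends on the label "stored nothing," and that label is untested. Silencing probably biases which principal cells join the memory, so retrieval may require silencing again. The lab could end up comparing two groups that both learned.

Validate the label in a separate behavioral cohort. A day after training, test without shocks in the conditioning context and a clearly different one, balancing their order. Somatostatin silencing can bring out freezing in a novel context, although other manipulations may work only in the trained one. In each, give two minutes without light, three with the training illumination, and two without. Measure natural recall afterward.

Take percent freezing under light minus the opening baseline, and compare it with reporter-only mice and opsin mice shocked without light. If only the mice silenced during shocks show a reversible increase, in either context, they stored an association, and the lab needs another comparison group. This effect has not been consistent across labs, so check it locally before paying for libraries.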